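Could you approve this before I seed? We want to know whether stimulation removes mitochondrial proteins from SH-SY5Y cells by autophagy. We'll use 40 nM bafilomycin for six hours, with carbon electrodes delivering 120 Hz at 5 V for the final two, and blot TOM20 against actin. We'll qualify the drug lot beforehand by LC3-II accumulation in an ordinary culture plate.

Not quite yet. Your drug check omits the very treatment you are studying, and an inhibitor that works in undisturbed cells needn't keep working in treated ones. At your settings, stimulation can bring LC3-II back almost to vehicle levels with bafilomycin still present. The evidence is limited and the cause unknown, but if TOM20 kept falling, you might wrongly rule out mitophagy.

Validate bafilomycin during stimulation. Run vehicle and drug, each with sham and stimulation, and harvest everything as the current stops, because a recovery period could let the marker build up again. Blot LC3-II alongside TOM20. Confirm that the drug raises it in sham dishes, then see whether that rise survives stimulation. If it shrinks well beyond replicate variation, the block is unverified, and you can't call TOM20 loss autophagy-independent.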